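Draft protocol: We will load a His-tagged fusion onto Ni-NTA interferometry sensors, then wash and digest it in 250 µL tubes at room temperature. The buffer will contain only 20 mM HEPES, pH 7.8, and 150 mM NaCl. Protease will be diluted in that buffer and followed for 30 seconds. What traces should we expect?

Comments: A reversibly held layer in ample liquid invites a question, since anything that detaches is diluted away. At pH 5.5, tagged substrate leaches in tubes and mimics digestion, whereas a 4 µL drop essentially halts net loss, probably by allowing rebinding.

That difference depends on a weakened tag. At pH 7.8 the histidines are largely unprotonated and bind nickel well, and your buffer contains no competitor. Expect a nearly flat blank and a decline with active enzyme, leaving residual signal from the tagged fragment. Proceed as drafted:

1. Record a baseline and load the substrate.
2. Wash for 60 seconds in a tube.
3. Move to the protease tube.
4. Fit the early slope and subtract the routine blank.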